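Dear student,

Something applied across a barrier may never arrive, and its target then seems absent or unresponsive.

Bacterial clusters in drinking-water pipes can stain only around their edges, probably because dye penetrates poorly. The fluorescent volume may then hold steady while the cells multiply, and an observer concludes that growth has stopped.

Likewise, cells separated by a fine-pored insert may show no lipid transfer, although the donors' unfiltered medium delivers lipid well. Possibly the membrane retains large carriers. Both methods can give a negative that says little about the cells.

Now to your plan.

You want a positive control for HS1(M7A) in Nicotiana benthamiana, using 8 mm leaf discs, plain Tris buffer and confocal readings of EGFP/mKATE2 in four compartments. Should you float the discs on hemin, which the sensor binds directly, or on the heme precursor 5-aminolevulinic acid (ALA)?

Hemin, like the dye and the lipid, has a crossing to make, here through cuticle, wall and membrane. Without surfactant it can leave even the cytosolic ratio flat, probably through poor uptake, and you might reject a working sensor.

Choose ALA, whose effectiveness in leaves is known from experience. Use 0, 0.5, 1 and 2 mM for 24 hours in darkness. Ratios should fall in cytosol, plastids and mitochondria, while nuclei hardly move. Lower heme in other discs with 125–500 µM gabaculine for 24 hours, expecting a rise. Since labs disagree about hemin, check one set beside the ALA.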